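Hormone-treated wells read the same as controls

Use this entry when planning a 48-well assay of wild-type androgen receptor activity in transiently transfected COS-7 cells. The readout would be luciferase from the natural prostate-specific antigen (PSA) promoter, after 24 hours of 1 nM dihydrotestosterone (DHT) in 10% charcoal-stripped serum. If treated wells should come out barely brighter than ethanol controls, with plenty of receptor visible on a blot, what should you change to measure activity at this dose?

In this COS-7 system, the PSA promoter stays nearly silent at 1 nM DHT and switches on strongly at 10 nM. Judging by receptor affinity therefore overestimates low-dose induction about tenfold or more. GRE2-TATA-Luc, a reporter with two hormone response elements, rises roughly 25-fold at 1 nM in these cells.

Because laboratories get differing results, confirm the pattern on one plate. Transfect each reporter into separate wells and treat with ethanol or 0.1, 1 and 10 nM DHT. If PSA alone needs the top dose, move your assay to GRE2-TATA-Luc.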